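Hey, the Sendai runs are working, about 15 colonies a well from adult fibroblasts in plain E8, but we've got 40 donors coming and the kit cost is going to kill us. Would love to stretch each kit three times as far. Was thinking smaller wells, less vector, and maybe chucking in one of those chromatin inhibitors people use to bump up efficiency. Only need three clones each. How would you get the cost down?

I'd use a third of the cells and vector at the same MOI, since lowering MOI can cut yield disproportionately. That predicts about five colonies per donor, so you'll want a boost. Don't use the G9a/DNMT1 inhibitor CM272, which can take Sendai yield to zero, probably by inducing interferon genes that block vector replication. Related inhibitors might too, so pilot any first.

- Move from six-well to 12-well or 24-well plates, keep density similar and replate everything.
- Try 0.25 mM sodium butyrate for a week after replating.
- Use E7 from replating until colonies emerge, because the TGF-beta in E8 hinders reprogramming.
- Batch donors so each tube is thawed once, as refreezing costs titre.

Pilot three donors, including a slow grower, with and without butyrate against your current method. Aim for six pickable colonies each, and rerun stragglers at full scale from frozen fibroblasts. If that's still too expensive, episomal plasmids are much cheaper, provided you have an electroporator, and there CM272 after transfection can help.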